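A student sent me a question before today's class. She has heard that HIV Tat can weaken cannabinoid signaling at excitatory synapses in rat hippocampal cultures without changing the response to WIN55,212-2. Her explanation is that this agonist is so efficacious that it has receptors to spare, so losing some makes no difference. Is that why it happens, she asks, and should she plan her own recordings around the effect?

Yes, plan around it. In those cultures, one form of Tat, at least, weakens 2-AG and THC responses while the WIN55,212-2 curve stays put. Her explanation is likely but unsettled: simply losing receptors should shift that curve too, and altered coupling might spare this particular ligand. Findings vary among laboratories, so she needs her own treated and control comparison. She should run 2-AG curves at 0.5 Hz, bracketing 0.4 and 1.6 µM, because a saturating dose could miss the shift. She should add 0.1–1 µM THC at 0.1 Hz, and require normal responses to both before declaring CB1 intact.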